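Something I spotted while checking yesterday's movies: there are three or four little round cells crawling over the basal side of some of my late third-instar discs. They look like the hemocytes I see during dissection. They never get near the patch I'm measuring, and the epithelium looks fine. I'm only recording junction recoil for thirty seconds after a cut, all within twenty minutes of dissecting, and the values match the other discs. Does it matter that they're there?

No, not for this measurement. They very likely are hemocytes, which normally sit on the basal surface of discs and often stay attached through dissection. Recoil over thirty seconds reflects the tension and mechanical properties already present around the junction, and a few distant cells are very unlikely to change those within twenty minutes. Your matching values support that.

Keep those discs in the dataset, and don't try to wash or pick the cells off, since the handling is more likely to alter tension than they are. Just note their presence in your log. They would only deserve another look if you moved to long wound-healing movies or found them clustered under your patch, where they could be marking damage.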